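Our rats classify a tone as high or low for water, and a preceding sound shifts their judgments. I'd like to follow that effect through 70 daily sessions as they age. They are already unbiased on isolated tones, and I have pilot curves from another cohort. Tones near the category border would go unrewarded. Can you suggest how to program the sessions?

Withholding water on borderline tones is customary, but the remaining errors are lopsided. Rats can earn more by counteracting the preceding sound, which could masquerade as aging.

Let rewards follow their perceived border instead. Interleave isolated tones and jointly fit Pr(high) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c). Here x is log frequency relative to the trained border, Φ the cumulative normal, λ lapses, S_c noise, D shared decision bias, and P_c each context's perceptual shift, zero for isolated tones.

Use pilot-based Gaussian priors for P_c, a zero-centered Gaussian for D, and gamma priors for S_c. Begin at the prior means, then update every trial once all conditions have occurred. Water follows "high" above P_c's posterior mean and "low" below, with D excluded. Center tones there, and refresh priors between sessions, allowing for daily variation.

This is not established in rats, so first verify recovery in simulated learners. It requires unbiased perception of isolated tones, a common D, and estimates that move faster than the rats learn.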